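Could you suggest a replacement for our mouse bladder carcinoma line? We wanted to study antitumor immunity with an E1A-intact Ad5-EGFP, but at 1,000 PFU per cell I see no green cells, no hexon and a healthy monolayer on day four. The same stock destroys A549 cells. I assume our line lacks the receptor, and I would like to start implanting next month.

Test for E1A before replacing it. Infection in mouse cells can halt early, leaving all three of your readouts blank, yet still raise MHC I and CD80 and make tumors respond.

Blot lysates 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell. Include A549, plus an immediately washed well to reveal carryover. If new E1A appears, keep the line, then check those markers and efficacy yourself, since the supporting evidence is narrow. Switch only if the top dose stays negative while A549 is positive.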